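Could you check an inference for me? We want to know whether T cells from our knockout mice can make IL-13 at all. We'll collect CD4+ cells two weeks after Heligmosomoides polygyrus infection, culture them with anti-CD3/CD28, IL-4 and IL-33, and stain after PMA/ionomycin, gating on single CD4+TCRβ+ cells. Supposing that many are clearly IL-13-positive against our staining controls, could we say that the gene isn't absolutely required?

Most readers would ask about IL-13 from contaminating innate lymphoid cells, but your TCRβ gate excludes them.

What caught my eye is that you're restimulating cells already primed in vivo, which can shift the kind of cell you end up studying. After this infection, IL-2 and IL-33 suffice to produce ST2+, tissue-resident-like Th2 cells, and anti-CD3/CD28 somehow reduces both their abundance and their frequency despite IL-33. That may well happen in your wells.

It would mislead you only if your claim depended on that subset being well represented. Yours is that knockout T cells can make IL-13, and a shortage of ST2+ cells can't give them an ability they lack. So yes, a clear positive would show that the gene isn't absolutely required. Run the culture as planned, antibodies included.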